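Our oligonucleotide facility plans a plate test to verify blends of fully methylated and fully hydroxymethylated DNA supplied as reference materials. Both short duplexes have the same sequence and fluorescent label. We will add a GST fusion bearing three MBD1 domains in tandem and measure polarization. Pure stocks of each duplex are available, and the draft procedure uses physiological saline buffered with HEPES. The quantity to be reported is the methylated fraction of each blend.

The draft buffer will be replaced before any blend is measured. Near 150 mM NaCl, the tandem protein has essentially no methylation preference, probably because its multiple domains grip DNA by charge. Different blends could therefore read alike.

Starting conditions will be 300 mM NaCl, 0.5 µM protein and 10–20 nM duplex in 20 mM HEPES, pH 7.4. These are specific to this pair. Any later comparison of fully methylated with hemimethylated material will start at 400 mM and 1.5 µM.

These settings rest on one DNA sequence, and experience elsewhere is mixed, so we will verify them. Each pure duplex will be titrated to several micromolar protein at salt levels from 150 to at least 400 mM. We will fit both dissociation constants and select a level where Kweak/Ktight is large while methylated DNA still nears saturation. Protein will then be set near √(Kweak × Ktight).

Standards spanning 0–100% methylated duplex will be read after 10–15 minutes. Provided the calibration is linear, each blend's fraction will equal its polarization above the 0% standard, divided by the difference between the 100% and 0% standards.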